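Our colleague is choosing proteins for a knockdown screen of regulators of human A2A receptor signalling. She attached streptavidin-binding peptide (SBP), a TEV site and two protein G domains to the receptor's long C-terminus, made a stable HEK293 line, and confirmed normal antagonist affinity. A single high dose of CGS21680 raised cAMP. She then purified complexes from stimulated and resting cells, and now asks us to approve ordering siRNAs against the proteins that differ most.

The order should wait, because the candidates come from a construct expected to signal abnormally. This cassette on the A2A C-terminus raises the agonist EC50 for cAMP by a factor of about twenty. Impaired Gs coupling is the likely explanation, although it is inferred. Since regulators bind on that same side, her list could omit the very proteins she wants.

Neither of her checks addresses this. Antagonist affinity is unaffected by the defect, and a saturating dose can conceal lost potency. We recommend the following.

First, she should move the cassette to the N-terminus, which preserves signalling even though that end is short and has no signal peptide. After the promoter, Kozak sequence and start codon come two protein G domains, the TEV site, SBP and the complete receptor with its own stop codon.

Second, she should isolate about three stable clones plus untagged controls, and obtain Kd and Bmax from antagonist saturation curves. Comparisons need similar expression, as receptor reserve can compensate for poor coupling.

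Third, she should measure cAMP across the full CGS21680 range. The construct passes if EC50(tagged)/EC50(untagged) is near one, relative to differences among clones, and the maximum is comparable. Including her original line will show how far it departs.

Fourth, she should repeat the purification, with untransfected cells in parallel. Membranes are solubilised in 0.1–0.5% dodecyl maltoside at 4:1 to 8:1 detergent to protein by mass, clarified and diluted to 0.1–0.2%. IgG capture and TEV release are followed by streptavidin capture and biotin elution.

Finally, she should assess surface expression before ranking hits. Some purified receptor will be immature material from the endoplasmic reticulum, and its chaperones may have no part in the agonist response. The new list can then guide the screen, although candidates involved in phosphorylation, ubiquitination or internalisation need their own checks with untagged receptor.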